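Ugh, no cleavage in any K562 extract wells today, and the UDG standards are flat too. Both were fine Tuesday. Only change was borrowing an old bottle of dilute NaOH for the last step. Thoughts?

It's very likely the NaOH. Dilute solutions absorb carbon dioxide and lose strength, so the uracil may have been removed normally while the abasic sites stayed uncut. That would flatten the extracts and standards together.

1. Make fresh NaOH from pellets or a reliable concentrated stock. Use your usual conditions, typically 0.1 M final, with about 10 minutes at 90 to 95 °C if it's a solution assay.
2. If you still have today's reactions or coated wells, repeat the last step with fresh alkali, starting with a top standard. If cleavage appears, you have your answer and may be able to rescue the rest, though I'd repeat any measurements you need to be quantitative.
3. Otherwise, treat some substrate with UDG and compare old and fresh NaOH side by side, with a no-enzyme control for each, before spending more extract.
4. If fresh alkali also fails, remake the reaction buffer and use new aliquots of substrate and UDG, checking that you have the uracil oligo and not its undamaged control.

Don't be reassured if the old bottle turns pH paper blue, because carbonate is alkaline too, and 0.1 M NaOH should be near pH 13. In future, dilute it on the day from a tightly capped stock kept in plastic.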